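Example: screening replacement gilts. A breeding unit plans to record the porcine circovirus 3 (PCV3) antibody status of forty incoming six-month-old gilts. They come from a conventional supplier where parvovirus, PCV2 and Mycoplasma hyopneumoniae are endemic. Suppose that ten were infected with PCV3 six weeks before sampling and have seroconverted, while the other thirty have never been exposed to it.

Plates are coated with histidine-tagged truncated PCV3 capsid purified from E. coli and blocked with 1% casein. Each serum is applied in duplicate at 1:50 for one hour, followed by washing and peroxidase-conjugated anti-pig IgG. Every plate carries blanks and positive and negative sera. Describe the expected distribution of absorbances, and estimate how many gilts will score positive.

The signal in each well reflects how much pig IgG stays bound to the coated capsid. Six weeks is ample time for an IgG response, so the ten seroconverted gilts should give clear signals at 1:50, although their titres will vary.

Nearly all forty probably also carry antibodies to PCV2, which raises the question of whether these could bind the PCV3 antigen. To change the count, the two capsids would have to share enough surface epitopes to lift unexposed animals into the positive range. Despite the similar names, their amino acid sequences are only roughly a third identical, and antibodies mostly recognise exposed loops, which are especially divergent. Appreciable cross-binding is therefore unlikely, even in gilts with high PCV2 titres. Parvovirus and Mycoplasma are unrelated to PCV3 and give no reason to expect it either.

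The absorbances should fall into two groups. The thirty unexposed gilts will cluster at the low end, near the negative serum and somewhat above the blanks, because any serum leaves a little background IgG. The ten infected gilts will form a higher, broader group extending towards or beyond the positive control. Exact values will depend on the substrate and development time, but a cutoff set just above the negative range should separate the groups.

About ten of the forty gilts, or 25%, will score positive.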